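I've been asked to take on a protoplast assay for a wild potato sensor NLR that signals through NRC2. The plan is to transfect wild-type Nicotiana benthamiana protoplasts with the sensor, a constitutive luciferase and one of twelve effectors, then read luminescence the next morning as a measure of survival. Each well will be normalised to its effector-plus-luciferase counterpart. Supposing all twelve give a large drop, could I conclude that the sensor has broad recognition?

Only the first link of this signalling chain is potato. The cells provide the rest. A detector that rests quietly among its usual partners needn't rest among unfamiliar ones, and if it trips them, the output looks just like detection.

Here the unfamiliar partners are the protoplasts' NRC helpers, and the output is lost light. My reference wells lack the sensor, so any killing that it causes unprompted would be credited to each effector in turn. I could report twelve recognitions where there are none. So no, that conclusion wouldn't follow.

In leaves, a foreign sensor can activate N. benthamiana's NRCs with no effector present, and a weaker promoter doesn't necessarily stop it. For this potato sensor in protoplasts it's only a suspicion, but an easy one to check. I'll compare sensor with empty vector, without effectors, in cells from both wild-type and nrc2/3/4 plants. A drop only in wild-type cells would point to their helpers.

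In that case I'll work in knockout cells and supply the wild potato's own NRC2. Its origin doesn't guarantee good behaviour, so it must first leave luminescence intact, both alone and with my sensor, and lower it with a known compatible sensor and effector. Then I'll co-transfect sensor, helper and each effector, measure against sensor plus helper, and retest the hits with an unrelated sensor.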